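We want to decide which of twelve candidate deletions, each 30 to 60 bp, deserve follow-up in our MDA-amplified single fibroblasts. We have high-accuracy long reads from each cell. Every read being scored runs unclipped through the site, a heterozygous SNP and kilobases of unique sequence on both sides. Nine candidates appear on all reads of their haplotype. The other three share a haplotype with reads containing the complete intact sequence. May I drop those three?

Drop the three mixed candidates and take the other nine forward. An allowance for a reference-looking read is needed when short reads are mismapped or mis-clipped at a breakpoint, hiding the deletion they actually carry. Yours cross the entire site with long, unique anchors and contain the supposedly missing bases, so they represent intact copies of that haplotype. This is the pattern expected when a deletion arises during amplification. Apply the ordinary requirement for complete linkage, and check the remaining nine against bulk DNA to exclude inherited variants.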